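A geneticist comparing two bacterial strains across graded gene knockdown naturally assumes that a small average fitness gap means little difference. Yet for very sensitive genes, both strains collapse at most strengths, swamping a real gap under the weakest knockdown. Any summary of unequally responding parts can bury a change.

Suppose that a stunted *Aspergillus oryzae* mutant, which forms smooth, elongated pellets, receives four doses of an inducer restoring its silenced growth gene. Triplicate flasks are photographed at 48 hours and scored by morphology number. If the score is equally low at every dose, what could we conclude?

This score also merges parts that needn't move together. It approximates (solidity/aspect ratio)^1.5, so rounding raises it and raggedness lowers it. The knockdown difference was merely diluted, but here rounding could be cancelled outright, and a working inducer dismissed.

In *A. niger*, morphology number can stay flat during real rescue, as normal hyphae return in patches and reduce solidity. In *A. oryzae* this is a suspicion to test before concluding anything. Plot aspect ratio and solidity separately against dose. If both fall, examine pellet edges to distinguish healthy outgrowth from damage. Rank doses by their gaps from the parent in diameter, aspect ratio and pelleted percentage, adding solidity only if the images show that it follows recovery.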